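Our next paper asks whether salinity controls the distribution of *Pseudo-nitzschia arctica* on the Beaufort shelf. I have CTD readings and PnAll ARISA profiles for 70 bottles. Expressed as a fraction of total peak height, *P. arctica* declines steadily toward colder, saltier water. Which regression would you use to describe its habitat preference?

Rebuild the response variable before fitting anything. These primers also amplify *Fragilariopsis oceanica*, which favors cold, salty water. Wherever its 190 bp peak supplies half the signal, your *P. arctica* share is halved, so it could create the entire decline. Calibrate sizes, then divide the *P. arctica* height (178 bp) by the sum of sequence-confirmed *Pseudo-nitzschia* peaks only. Omit bottles without targets, since their proportions are undefined. Fit a fractional logit model, then repeat with unidentified peaks in the denominator. They may represent other genera, so sequence any that change your conclusion.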